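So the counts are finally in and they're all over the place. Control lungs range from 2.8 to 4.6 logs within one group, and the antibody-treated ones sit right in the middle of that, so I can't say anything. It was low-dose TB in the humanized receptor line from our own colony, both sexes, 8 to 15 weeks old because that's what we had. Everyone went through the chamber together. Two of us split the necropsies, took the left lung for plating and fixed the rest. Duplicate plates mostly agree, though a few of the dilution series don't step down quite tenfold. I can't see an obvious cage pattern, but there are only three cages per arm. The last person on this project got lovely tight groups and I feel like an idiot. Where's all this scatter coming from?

My best bet is real variation between mice, with some processing noise on top. Your predecessor may simply have had better matched animals. In order, I'd consider these causes:

- Mixed ages can widen the spread. Males often carry more bacteria later on, but sex is unlikely to matter much in the first four weeks. Use one sex, or balance and analyze by sex, within a two-week age window.
- A very low dose makes deposition uneven, even in one run. Check day-one counts if you have them, and next time plate whole lungs from four or five mice, aiming for 50 to 100 CFU.
- Clumping or carryover would explain the imperfect dilutions, which duplicate plates won't catch. Homogenize consistently, dilute in PBS with 0.05% Tween 80 and change tips at every step.
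- Lesions are patchy, so the left lung can misrepresent the animal. Plate everything except one consistent histology lobe.

First, plot log counts by sex, age, operator and necropsy order. If you froze homogenates, have one person replate the highest and lowest few. If the gap persists, it arose before dilution. Also compare your predecessor's dose, harvest day and sampling, and confirm the genotypes.

Treat this experiment as inconclusive. Before repeating it, try five or six matched controls. If their SD is near 0.3 logs, about ten per arm will detect a 0.4 log effect. If you harvested around two weeks, consider day 21 with a second antibody dose midway, since early lung counts can run low in human FcγR mice and may leave less room to see protection.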